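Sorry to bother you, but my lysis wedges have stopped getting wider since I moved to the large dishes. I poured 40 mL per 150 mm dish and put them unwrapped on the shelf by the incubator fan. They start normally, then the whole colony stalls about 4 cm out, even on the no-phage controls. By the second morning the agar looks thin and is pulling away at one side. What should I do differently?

Your plates are almost certainly drying out by the fan. As soft agar loses water, the cells can't swim through it, so the colony and wedges stall together.

Pour 70 to 75 mL per dish, which gives about 4 mm of depth instead of just over 2. Let them set with lids on and use them the same day. Once the spots have soaked in, incubate them lid up in a loosely closed box with damp paper towels, away from the fan. Keep condensation from dripping, since it smears the phage.

Weigh a plate before and after, aiming to lose no more than a few percent of the agar's weight. If it holds its weight but still stalls, remake the medium, checking the agar percentage, and run a small dish alongside.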